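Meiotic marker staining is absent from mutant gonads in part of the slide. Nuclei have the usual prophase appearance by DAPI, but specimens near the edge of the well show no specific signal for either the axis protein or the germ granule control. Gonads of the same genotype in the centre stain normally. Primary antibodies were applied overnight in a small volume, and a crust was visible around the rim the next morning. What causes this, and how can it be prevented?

The edge specimens almost certainly dried out during the overnight incubation. The crust is evaporated buffer, and losing both markers while central gonads stain normally points to a local staining failure. To prevent it:

1. Incubate level at 4°C in a sealed box lined with wet paper towels.
2. Use enough antibody to cover the whole well, typically 30 to 50 µl, and lay a Parafilm square on top.
3. Keep gonads central, and change solutions one slide at a time so they stay wet.

Check next morning that liquid still reaches the rim. If it does and edge staining still fails, suspect uneven freeze-cracking or fixation, and try staining in tubes. Restaining rarely rescues dried tissue, so score only gonads with good germ granule signal, applying that rule to every genotype.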